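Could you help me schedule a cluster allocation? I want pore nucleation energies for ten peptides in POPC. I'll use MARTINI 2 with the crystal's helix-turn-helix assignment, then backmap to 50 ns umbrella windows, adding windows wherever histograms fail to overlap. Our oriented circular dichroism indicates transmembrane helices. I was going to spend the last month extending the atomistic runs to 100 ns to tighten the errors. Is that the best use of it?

Gaps between windows are what most people would ask about, but your overlap rule covers those. I'd look instead at spending the whole reserve on more data from the same starting point. That reduces noise while leaving untouched any bias fixed upstream, so you become surer without becoming more accurate.

People who infer plankton diets from seawater RNA meet this too. Resample the reads all you like, and an apparent seasonal change can still depend on the reference database, probably because genes that it lacks seem to be switched off.

Your database, so to speak, is the helix-turn-helix assignment. It gives MARTINI a joint at which peptides can fold into a U inside the pore. Straightening can take microseconds even in the coarse-grained model, so an extra 50 atomistic nanoseconds is unlikely to help. You could finish with a beautifully converged overestimate, off by tens of kJ/mol.

Change the assignment before you start. With your spectra, every residue should be helical, and the backmapped peptide can bend by itself. Budget for three complete preparations, each with a 5 µs coarse-grained hold at a nucleation coordinate of 0.7. Other groups have had mixed results, so use the last month to check with one hinged preparation. Compare the numbers of U-shaped peptides before and after backmapping, and give that profile its own line in your results.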